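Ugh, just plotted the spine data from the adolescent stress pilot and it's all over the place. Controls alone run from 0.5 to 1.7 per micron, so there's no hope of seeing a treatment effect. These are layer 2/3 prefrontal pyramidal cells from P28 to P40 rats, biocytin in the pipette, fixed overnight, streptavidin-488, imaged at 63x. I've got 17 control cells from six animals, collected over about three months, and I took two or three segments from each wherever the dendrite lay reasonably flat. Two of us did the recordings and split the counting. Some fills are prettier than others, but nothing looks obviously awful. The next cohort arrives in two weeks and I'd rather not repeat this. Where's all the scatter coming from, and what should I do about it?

My best bet is that you're mixing dendritic compartments, with uneven fills adding to it. Picking whatever lies flat pools nearly bare proximal stretches with spiny basals, obliques and sparser tufts, which could give you that whole range. I'd check these in order, using your existing stacks:

1. Segment location. Label each segment as apical or basal and plot density against distance from the soma. Large differences within cells point here. Next time, choose one compartment, such as second- or third-order basals 50 to 120 µm out, and take three or four 30 µm segments per cell.

2. Fill quality and depth. Thin spines disappear well before a fill looks awful, so see whether density tracks shaft brightness or depth. Use 0.2 to 0.5% biocytin for a consistent 15 to 20 minutes, withdraw slowly to reseal, and require filling to the tips. Image within a fixed depth band, at about 70 nm pixels and 0.2 to 0.3 µm steps.

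3. Counting. Both of you should score the same ten coded segments, which is your quickest test. If you differ by more than 10 to 15%, agree on rules for stubby spines and filopodia, or use one blinded counter.

4. Age and slice history. P28 to P40 spans active spine remodeling, and slices can gain spines after cutting. Plot density against age, hours since slicing and collection date, then narrow the endpoint to two or three days and interleave the groups.

I wouldn't give up on the treatment effect yet. Animals are your replicates, and their means should be tighter than that range. Recalculate them from matched segments, use that SD for a rough power calculation, and aim for four or five cells per rat.

Try the revised protocol on a couple of spare animals before the cohort arrives. If fills remain uneven, fix one hemisphere for DiI labeling or Lucifer yellow injection and record from the other.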